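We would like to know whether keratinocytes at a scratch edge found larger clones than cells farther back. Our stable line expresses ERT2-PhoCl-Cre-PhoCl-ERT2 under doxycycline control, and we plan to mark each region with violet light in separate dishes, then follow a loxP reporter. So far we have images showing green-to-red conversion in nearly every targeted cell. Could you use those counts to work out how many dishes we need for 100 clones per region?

Red PhoCl fluorescence records photoconversion, whereas a traceable clone requires recombination. Your flanked construct can give the first without the second, so these counts cannot set the dish number.

First secure the labelling. Make full-length Cre-PhoCl-ERT2-ERT2 with an unobstructed N-terminus, so that one cleavage releases Cre from both anchors. Experience with this arrangement is limited, so pilot it beside your present line.

Dark recombination creates clones of unknown origin, which would blur your regional comparison. Minimise it with a 24-hour induction, titrated from 2-10 nM doxycycline. Wash out and promptly deliver 405 nm light at 0.5 mW/mm² for 30 seconds, three times, four hours apart.

Score the reporter five to six days later with neither treatment, each alone, and both. Favour the highest (both − neither)/(doxycycline alone − neither) that yields enough separable clones.

Then, for each region, subtract clones per doxycycline-only dish from clones per doubly treated dish, counting matched areas. Divide 100 by that difference and round up. If background clones remain common, retune before comparing sizes, because extra dishes will not remove that bias.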